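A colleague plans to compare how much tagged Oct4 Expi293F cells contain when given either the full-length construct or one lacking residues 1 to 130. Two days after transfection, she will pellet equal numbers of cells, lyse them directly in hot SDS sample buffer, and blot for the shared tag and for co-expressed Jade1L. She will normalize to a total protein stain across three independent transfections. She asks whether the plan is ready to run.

Bands on a blot like this reflect what the cells held at harvest, minus anything destroyed between lysis and denaturation. That interval matters in a pull-down, where proteins spend hours in a native extract with active enzymes. Under those conditions, this same Oct4 truncation appears to be selectively lost from Expi293F lysate on DNA beads. MG-132 appears to block the loss, which is why it is worth adding at 20 µg/mL to long binding reactions.

Her cells, however, go straight into hot SDS. Proteases are denatured along with everything else as the cells break open, and there is no incubation during which the shorter protein could disappear. MG-132 is unnecessary here, whichever enzyme is responsible for the loss on beads.

She can therefore read a difference between lanes as a difference in cellular abundance. She should expect less Jade1L alongside full-length Oct4, which lowers it in these cells while the truncation does not. The shared tag and total protein stain suit her question, and she should run the experiment as written.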